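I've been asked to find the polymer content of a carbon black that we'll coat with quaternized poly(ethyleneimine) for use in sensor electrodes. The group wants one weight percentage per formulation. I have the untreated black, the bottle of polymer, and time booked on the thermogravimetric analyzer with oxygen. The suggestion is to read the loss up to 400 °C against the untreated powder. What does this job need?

A mass-loss curve adds together everything that leaves the pan. It can't tell me whether a milligram came from polymer or from carbon black, and both can burn. Running untreated black only tells me how it behaves alone, whereas the subtraction needs it to behave the same under a coating.

I have reason to question that. Oxidized multi-walled nanotubes coated non-covalently with quaternized hyperbranched poly(ethyleneimine) shed far more below 400 °C in oxygen than their nitrogen-based polymer content and the bare tubes can account for. Most likely some of the tube carbon is consumed with the polymer. It isn't established that carbon black follows suit, but I won't assume it is safe. A second step at higher temperature wouldn't reassure me either, since those nanotubes show one too.

So my numbers will come from nitrogen.

First, I'll wash each formulation to remove loose polymer, then dry it.

Second, I'll request nitrogen elemental analysis on each coated powder, on the untreated black, and on dried polymer from our own bottle. The black supplies the background. The polymer has to be ours because quaternization and counterions shift its nitrogen content away from that of the parent compound.

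Third, I'll put the mass percentages into this equation:

Polymer wt% = 100 × (N_coated − N_black)/(N_polymer − N_black)

The booked time can go toward seeing whether burn-off is usable for this material. I'll weigh out dry black and dry polymer close to our expected proportions, combine them in water, and dry the lot. I mustn't wash this one, or I'd no longer know its composition. If its blank-corrected loss clearly exceeds the weighed polymer fraction, burn-off overstates our loading. If it recovers known loadings, it is reasonable to use.

For now, the group gets a nitrogen-based estimate for each formulation, with the curves attached just to show that coating took place.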